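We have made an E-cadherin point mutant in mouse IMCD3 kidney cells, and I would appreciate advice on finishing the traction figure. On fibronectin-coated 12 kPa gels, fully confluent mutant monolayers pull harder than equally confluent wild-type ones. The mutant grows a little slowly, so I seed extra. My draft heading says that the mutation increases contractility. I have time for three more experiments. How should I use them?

Spend them on measuring both genotypes at about 80% coverage alongside closed sheets. Wild-type traction can be almost three times higher before closure. Your mutant might simply fail to come down, in which case it could be the weaker puller at 80%. That possibility rests on little evidence and has no proven mechanism, but your present comparison cannot exclude it.

Put all four conditions in every experiment, on two or three gels each. Tune the four seeding densities so everything is imaged at the same culture age, and reserve "closed" for fields without gaps.

For each field, log coverage, cells per area and T = sqrt(mean(tx² + ty²)), using the traction components under cells and unchanged reconstruction settings. Average by gel, then experiment. Find ln(T_mutant / T_wild-type) for each state, and put a confidence interval across experiments on the closed-minus-subconfluent difference.

Make absolute traction versus coverage your main panel, with a density plot because your mutant may be less crowded. If wild type falls while the mutant holds steady, within tight limits and above noise, write "Mutant cells lack the traction drop at confluence."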